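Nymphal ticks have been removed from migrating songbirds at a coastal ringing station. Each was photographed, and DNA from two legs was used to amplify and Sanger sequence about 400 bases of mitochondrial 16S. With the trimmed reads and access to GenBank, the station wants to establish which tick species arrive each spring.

A reference arises from two operations: someone names a tick, and someone determines its sequence. Either can fail.

Comparison measures only the distance d = differing sites / compared sites. Suppose sequence from species A is deposited as B. A query from A can then give d = 0 under the name B. Since zero passes every cutoff, tightening the cutoff cannot help. Nor can using a complete mitogenome, since only the amplified region enters d.

Two things can expose the error. First, correctly labelled A would give a competing hit, provided it is present. Hence, list the ticks plausible for these birds and their route, and fill gaps in 16S coverage with identified vouchers.

Second, real B should lie far from the faulty record. Hence, align that exact region from several independently identified specimens per species, build a bootstrapped maximum-likelihood tree, and withhold misplaced references pending verification.

Real lineages and shared mitochondria can also produce odd placements, the latter requiring nuclear markers. Therefore, assign a species only when the tree, morphology and a second marker agree.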